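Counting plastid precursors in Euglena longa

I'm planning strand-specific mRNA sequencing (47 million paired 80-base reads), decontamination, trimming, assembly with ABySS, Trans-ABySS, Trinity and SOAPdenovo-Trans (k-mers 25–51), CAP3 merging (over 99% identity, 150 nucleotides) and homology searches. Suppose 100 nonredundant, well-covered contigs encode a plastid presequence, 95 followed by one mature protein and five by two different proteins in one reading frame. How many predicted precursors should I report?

The five double contigs deserve a look, because several steps can join sequences that were separate in the cell. Reverse transcriptase can switch templates, and ligation or PCR can create chimeras, but these usually give scattered, poorly supported junctions. Short k-mers can bridge shared sequence, and Euglena transcripts share a spliced leader. That leader sits at the 5′ end, though, and is far shorter than your 150-nucleotide CAP3 overlap. CAP3 could preserve an earlier misassembly, but at over 99% identity it should create few. To explain your five, errors would have to produce well-covered, same-strand joins that preserve the reading frame and eliminate both the first protein's stop codon and any presequence of the second. That is possible for an occasional contig, but unlikely as the general explanation. You can check cheaply by looking for even coverage and read pairs spanning each junction.

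The other concern is whether two proteins should count as two precursors. A precursor is the translated chain before import and processing, so one presequence and one continuous reading frame make one precursor. Euglena is known to make plastid polyproteins, including those for light-harvesting proteins and the Rubisco small subunit, so several units behind one targeting sequence are biologically credible. Your sequences alone won't tell you whether these five are cleaved after import or remain fused, but that affects only the number of mature products.

I would report 100 predicted plastid precursors, comprising 95 with a single protein and five putative two-protein fusions. You can add that they encode 105 protein units, which would yield 105 separate mature proteins if all five fusions are cleaved.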